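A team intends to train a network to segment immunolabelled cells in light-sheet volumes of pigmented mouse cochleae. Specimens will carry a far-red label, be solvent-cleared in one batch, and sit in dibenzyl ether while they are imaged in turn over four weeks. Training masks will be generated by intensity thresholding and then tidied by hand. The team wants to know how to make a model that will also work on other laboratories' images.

A network learns its masks, these masks follow brightness, and brightness includes background. Training therefore needs a background that stays below the label throughout acquisition.

This schedule breaks that condition. Past one to two weeks in dibenzyl ether, nearly every stained, DISCO-cleared cochlea from a pigmented mouse develops nonspecific strial fluorescence, mainly far-red and near-infrared, which can surpass the label. Later masks would teach the model to mark unlabelled stria, and a test set sharing the error would reward it.

It follows that the specimens need stable storage. After staining, use room-temperature ethanol at 20, 40, 60, 80 and 100% for one hour each, fresh 100% overnight, then ethyl cinnamate for at least a night. Signal and background can last there for up to several weeks.

Image controls lacking primary antibody on the first day and at each session, keeping settings fixed. I favour lengthy dibenzyl ether exposure as the cause, but would reconsider if their striae brightened similarly without ever meeting that solvent. Build the training set in ethyl cinnamate, and exclude from the masks any strial signal that also grows in the controls.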